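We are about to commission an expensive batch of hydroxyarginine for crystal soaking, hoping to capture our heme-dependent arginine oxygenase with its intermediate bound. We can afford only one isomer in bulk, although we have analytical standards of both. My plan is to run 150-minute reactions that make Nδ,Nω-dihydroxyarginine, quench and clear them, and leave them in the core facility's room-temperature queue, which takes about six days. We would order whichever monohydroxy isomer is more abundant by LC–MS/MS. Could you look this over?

Please do not base the purchase on six-day-old samples. In quenched supernatants of this kind, dihydroxyarginine disappears within a week at room temperature, and the combined monohydroxy signal goes up. You would be underestimating double hydroxylation and choosing from a monohydroxy pool that had grown since the enzyme was removed. Here is what I would do.

1. Book time so that you can inject on the day of the reaction. Beforehand, use your standards to select MS/MS fragments that distinguish Nδ- from Nω-hydroxyarginine and to calibrate their responses, since the two elute together.

2. Run the 150-minute reaction, quench it and remove the protein. Add an internal standard to correct for drift and evaporation, then seal replicate aliquots.

3. Inject one set immediately, another after 150 minutes at room temperature and the last after a week. Record both isomers and the dihydroxy product each time. Arginine incubated without enzyme cannot stand in for these samples, because it has no dihydroxy product to lose.

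4. Set each isomer's 150-minute increase beside its fresh level. This is the comparison that matters most. If the isomer grows fast enough without protein, while dihydroxyarginine falls, to explain that level, its presence is no reason to buy it. If it grows too slowly, look for direct formation at the start of the reaction. An increase seen only after a week does not explain the fresh sample.

5. Collect a time course with early points, trying the same short wait before every injection. Note which isomer appears ahead of the dihydroxy product.

6. If you can spare some of each standard, offer it as substrate. This tells you what the enzyme accepts, while the time course addresses what it makes from arginine.

The Nδ isomer forms faster in this reaction and is the better bet for the intermediate. Request a quote for it now, and place the order if the fresh time course agrees.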